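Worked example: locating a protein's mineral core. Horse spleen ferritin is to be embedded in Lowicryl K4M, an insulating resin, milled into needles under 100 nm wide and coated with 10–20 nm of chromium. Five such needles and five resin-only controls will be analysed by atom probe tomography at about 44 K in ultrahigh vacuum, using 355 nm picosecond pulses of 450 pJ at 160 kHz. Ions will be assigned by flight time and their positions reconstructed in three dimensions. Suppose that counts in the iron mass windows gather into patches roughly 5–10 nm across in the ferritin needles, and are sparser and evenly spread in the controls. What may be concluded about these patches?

During embedding, ferritin loses its surrounding water and becomes locked in resin. Its protein shell may distort, but its insoluble iron oxyhydroxide core, up to about 8 nm across, should stay together. Milling and coating damage mainly the needle's surface, and cooling under vacuum leaves buried iron immobile.

Each laser pulse then briefly heats the tip. Insulating resin cools slowly, so delayed evaporation could smear peaks into the iron windows, which also admit organic fragments such as CO⁺ at the same nominal mass-to-charge ratio as Fe²⁺. To invalidate the result, however, this background would have to form core-sized patches only when ferritin is present. The controls experience the same pulses and give sparse, even counts. Tails therefore probably reduce contrast without creating the patches, and the roughly 6 microseconds between pulses should prevent much heat accumulating.

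As a core becomes exposed, it evaporates at a different field from the resin, distorting ion trajectories. This can alter its apparent size by a few nanometres, but is unlikely to invent it.

The patches can reasonably be identified as ferritin's iron-rich mineral cores, located in three dimensions within the resin. Their dimensions are approximate, and they do not establish exact iron content, mineral phase or preservation of the protein shell.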